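How can a protein be badly defective and still look normal under the microscope? Lamins assemble into a mesh lining the nucleus, and many also carry a lipid anchor that fastens them to its membrane. A mutant that assembles poorly can stay at the rim by that anchor alone. Remove the anchor too, and the defect shows. Whenever two mechanisms deliver the same visible result, losing one seems to matter little.

Now take a problem from the blotting bench.

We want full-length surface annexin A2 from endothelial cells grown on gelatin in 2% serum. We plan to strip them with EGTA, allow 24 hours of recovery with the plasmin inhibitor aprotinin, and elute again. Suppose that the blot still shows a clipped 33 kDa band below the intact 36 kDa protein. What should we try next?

Our band, like the bright rim, records an outcome without recording how it arose. Plasmin corresponds to assembly, the mechanism we thought of, and any other protease cutting nearby corresponds to the anchor. We could easily acquit plasmin wrongly, or waste weeks raising the aprotinin dose.

Lamins cannot tell us which other enzyme to block. In these cultures it is a chymotrypsin-like activity, probably from the serum, and it can supply most of the fragment. Plasmin makes a product of almost identical size, so inhibiting either enzyme leaves cleavage by the other.

After stripping, therefore, add 30 µM fresh chymostatin together with 0.66 µM α2-antiplasmin. Use that plasmin inhibitor because aprotinin is untested in the pair. Run untreated and single-inhibitor wells alongside, and probe with a C-terminal antibody. With both inhibitors, expect almost everything at 36 kDa.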